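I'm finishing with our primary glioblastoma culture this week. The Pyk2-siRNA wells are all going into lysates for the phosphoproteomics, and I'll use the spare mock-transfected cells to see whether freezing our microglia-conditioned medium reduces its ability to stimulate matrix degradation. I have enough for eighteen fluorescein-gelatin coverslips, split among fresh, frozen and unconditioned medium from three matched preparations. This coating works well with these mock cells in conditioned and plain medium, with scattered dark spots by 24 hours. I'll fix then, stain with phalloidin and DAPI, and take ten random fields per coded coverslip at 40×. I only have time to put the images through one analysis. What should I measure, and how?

Eighteen coverslips give two per medium for each of three preparations, so the comparison rests on three matched sets, however many fields are photographed. The cells are all mock-transfected, which makes the Pyk2 knockdown irrelevant and spreads any transfection stress across the groups.

The coating already gives scattered dark spots at 24 hours. Much earlier, there might be too little degradation to measure, and much later, the patches would merge and different activities would look alike. Scattered spots suggest that plenty of gelatin remains, so dark area should still track cumulative degradation. Ten fields at 40× should resolve those spots and sample each coverslip reasonably.

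Conditioned medium could change attachment or proliferation, so raw dark area might partly reflect cell number. Dividing by nuclei largely handles that. Dividing by phalloidin area would be less safe, because the medium may also change spreading. Cells can move away from their holes, so counting only degradation beneath them would miss activity, and counting actin puncta would capture just the moment of fixation. Scoring cells as positive or negative would discard the amount degraded.

The medium itself might be strong enough to saturate the cells' response, hiding a partial loss on freezing. That limits the conclusion to the strength actually used, which is the practical question anyway.

I will measure total degraded gelatin area per nucleus across whole fields. With the images still coded, I will apply one Fiji macro that corrects uneven illumination and uses a fixed threshold relative to intact gelatin, checking a few masks by eye for scratches. For each coverslip I will divide summed dark area by summed nuclei, then average the duplicates and plot frozen minus fresh for each preparation, with its mean and confidence interval. The one condition for interpreting it is that fresh medium exceeds unconditioned medium. I am confident in this measurement, but three preparations will reveal only a large, consistent loss and cannot establish that freezing is harmless.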